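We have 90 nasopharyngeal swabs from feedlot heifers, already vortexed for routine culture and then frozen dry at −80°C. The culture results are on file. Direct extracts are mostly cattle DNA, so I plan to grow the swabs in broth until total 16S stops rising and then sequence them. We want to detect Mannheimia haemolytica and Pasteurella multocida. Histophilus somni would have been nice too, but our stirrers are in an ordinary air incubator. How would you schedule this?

Choose the harvest time from each species' own curve in culture-positive swabs, and include H. somni. Despite needing CO₂ and supplements in pure culture, it can increase from swabs in aerated broth. Expect it and P. multocida to peak near 14 hours, well after M. haemolytica levels off at about 8 and total 16S at about 10. Your stopping rule could cut H. somni signal severalfold.

1. Incubate known-positive and known-negative swab heads individually in 14 mL of brain heart infusion with 1% glucose at 35°C, stirring vigorously under an air-permeable seal.
2. Pellet 1 mL at 0 hours and every two hours from 8 to at least 16.
3. Run species-specific and 16S qPCR on equal DNA inputs.
4. Plot each species separately by culture status, since numerous negatives can hide a rise in a few positives.
5. Harvest the remaining swabs when the targets are jointly highest and positives separate from negatives.

These timings rest on little evidence, particularly for H. somni, so let your curves decide. Report detection only, because enrichment distorts the original proportions.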